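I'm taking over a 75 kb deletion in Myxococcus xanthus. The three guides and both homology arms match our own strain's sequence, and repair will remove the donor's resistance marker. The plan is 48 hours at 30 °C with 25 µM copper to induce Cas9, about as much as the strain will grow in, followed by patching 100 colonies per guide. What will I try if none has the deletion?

A mismatch between guide and target would be the usual suspicion, but the sequences agree.

All three attempts share one stimulus level, picked for reasons unrelated to what a weak candidate needs. Below its threshold, a working system looks just like a broken one. I'm reminded of touch testing in rats, where filaments adequate for a paw often get no response from the chin of a feeding animal, although stiffer ones make it flinch.

Copper sets my force, and each guide probably has its own requirement for Cas9. Zero in 100 would mean only less than about 3% under mild induction. If I read it as three useless guides, I might build three more and miss those too.

The analogy can't tell me how to get past toxicity. That takes a fact about these cells: although continuous expression nearly arrests them at 35–45 µM, they can survive about five times that for a generation and then form colonies once the inducer is gone.

My next attempt will therefore use the same guides. I'll grow the strains with selection but no inducer, wash, and pulse at 200 µM for four hours without the donor's antibiotic. Then they get five to seven days in inducer-free soft agar. These settings aren't proven optima, so I'll record survival too. I'll screen about 300 colonies each, confirm by outside PCR and sequencing, and redesign only if they remain negative.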